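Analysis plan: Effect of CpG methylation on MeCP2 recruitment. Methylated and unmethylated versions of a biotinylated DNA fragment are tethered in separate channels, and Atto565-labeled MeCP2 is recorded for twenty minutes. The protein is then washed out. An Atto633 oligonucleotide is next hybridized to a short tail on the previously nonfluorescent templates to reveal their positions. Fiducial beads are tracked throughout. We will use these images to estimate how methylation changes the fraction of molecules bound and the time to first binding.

We will use standard colocalization scoring, based on the order in which the reagents are added. False binding at DNA positions can arise when a mapping dye is present alongside the protein and attracts its label. In that arrangement, the dye is best removed by restriction digestion after mapping, since bleaching leaves its products attached. In our experiment, Atto633 first enters the chamber after the binding movie has ended. It cannot have caused any recorded event, so no cleavage step or dye correction is needed.

The final DNA map will be registered to each movie frame using the beads. We will set the colocalization radius from the measured offsets and exclude overlapping templates. The same event criteria will be applied to DNA-free positions to estimate surface binding.

For each template, we will report the background-corrected fraction bound within twenty minutes and the distribution of times to first binding. Molecules that are never visited will be treated as censored at the end of the recording. Methylation effects will be estimated within each slide, with uncertainty calculated across independently prepared slides.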